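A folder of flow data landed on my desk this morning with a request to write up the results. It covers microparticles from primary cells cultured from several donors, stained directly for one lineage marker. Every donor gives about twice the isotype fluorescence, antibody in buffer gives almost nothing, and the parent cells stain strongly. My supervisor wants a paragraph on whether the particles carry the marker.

What would particles without this marker look like in our assay? Nothing in the folder tells me. Antibody can adhere to particles that lack its target, enough to double the isotype reading. The buffer tube contains no particles to adhere to, donor agreement could just be reproducible sticking, and bright cells tell me only about cells.

So I need another run before writing. I will confirm that a few other cell types lack the marker, then make their microparticles alongside fresh test particles, using the same serum-free conditions and spins. Equal amounts will receive the same filtered, titrated antibody, with clone, fluorochrome and concentration unchanged. CD41 on platelet microparticles can be my positive control.

Treating annexin V-positive and annexin V-negative events separately, I will calculate test fluorescence minus negative particle fluorescence. Only a gap consistently larger than the scatter among negative preparations counts, and a weak one deserves immunogold electron microscopy. If everything shifts together, my paragraph will say that no specific staining was detected, although small or dim vesicles could have escaped us.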